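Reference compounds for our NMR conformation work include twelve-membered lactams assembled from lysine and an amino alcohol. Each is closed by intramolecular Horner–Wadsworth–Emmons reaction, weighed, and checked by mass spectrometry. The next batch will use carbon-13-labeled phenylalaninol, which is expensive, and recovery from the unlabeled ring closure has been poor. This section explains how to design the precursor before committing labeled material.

The phenylalaninol nitrogen will adjoin the aldehyde-bearing carbon, so leave it as NH. A folding aid such as 2,4-dimethoxybenzyl (Dmb) there may yield no ring whatsoever.

1. Install Dmb on Nα-Cbz-lysine's ε-amine by reductive amination, because substitution at this remote site promotes cyclization.
2. Acylate the resulting secondary amine with diethylphosphonoacetyl imidazolide to create the helpful tertiary amide.
3. Rehearse coupling, oxidation and closure with unlabeled phenylalaninol to protect your stock.
4. If aldehyde lingers, verify where Dmb sits. Crowding is the likely cause of such stalling, although that explanation is inferred.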